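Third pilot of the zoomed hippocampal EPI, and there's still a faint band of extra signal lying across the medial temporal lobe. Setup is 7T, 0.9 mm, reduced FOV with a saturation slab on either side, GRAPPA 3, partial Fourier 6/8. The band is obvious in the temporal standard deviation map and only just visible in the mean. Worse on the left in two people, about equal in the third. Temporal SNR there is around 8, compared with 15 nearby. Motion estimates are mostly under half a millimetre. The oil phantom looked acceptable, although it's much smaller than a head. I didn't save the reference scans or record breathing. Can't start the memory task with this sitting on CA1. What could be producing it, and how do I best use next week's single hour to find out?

My best bet is incompletely saturated tissue folding in from outside the FOV and fluctuating with breathing or pulsation. Uneven transmit field at 7T would explain the asymmetry, and a small phantom has little to fold in. GRAPPA error from a poor reference is next, followed by scalp fat or pulsating vessels. Beforehand, check on an anatomical what lies one FOV, or multiples of a third of it, from the band along phase encoding.

Bring back a volunteer with the left-sided band, record breathing and pulse, and save raw and reference data. Spend 15 minutes on setup, shimming and a B1 map, then run two minutes per test, comparing standard deviation maps.

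- Repeat the current protocol as your baseline.
- Acquire full FOV with the slabs on. Residual outer signal calls for wider slabs or recalibrated saturation power, SAR permitting. If it hugs the slabs' inner edges, try stepping them inward instead, checking that the hippocampus keeps its signal. Thicker slabs have softer edges and can leave signal well inside their displayed borders.
- Enlarge the zoomed FOV by 20%. Aliasing should move, whereas local pulsation stays put.
- Try a FLEET or gradient-echo reference, then GRAPPA 2. Improvement implicates the reconstruction.
- Change fat suppression. If the band responds, optimise that.
- Rotate the phase-encoding axis and slabs, which may steer the band off CA1.

Keep ten minutes to repeat the best combination, aiming for temporal SNR near 15. If nothing works, run the task with full FOV at 1.1 to 1.2 mm, accepting coarser subfield separation.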